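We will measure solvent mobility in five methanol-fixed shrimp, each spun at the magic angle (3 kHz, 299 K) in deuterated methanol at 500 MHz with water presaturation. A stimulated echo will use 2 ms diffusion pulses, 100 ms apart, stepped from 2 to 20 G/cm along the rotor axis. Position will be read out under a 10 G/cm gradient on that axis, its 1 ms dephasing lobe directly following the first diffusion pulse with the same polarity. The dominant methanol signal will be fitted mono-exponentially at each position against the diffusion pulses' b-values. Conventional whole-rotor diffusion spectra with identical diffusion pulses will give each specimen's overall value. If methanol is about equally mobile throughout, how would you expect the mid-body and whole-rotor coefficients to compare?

Suppose I obtained smooth decays and consistent values in all five shrimp, yet the two methods disagreed. I would look for something present only in the imaging sequence, because the whole-rotor measurement cannot check it. The read dephasing lobe fits. It follows the first diffusion pulse on the same axis, and its phase winding is not undone until readout, so it remains throughout the 100 ms diffusion interval.

The diffusion pulse areas run from 4 to 40 G·ms/cm, and the lobe adds 10 with the same sign. Molecules therefore experience 14 to 50. Attenuation depends on the square of that total, which contains the intended term, a constant from the lobe, and a cross term. The constant disappears into the fitted intercept, but the cross term grows with each gradient step and is mistaken for faster diffusion.

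How large is it? The nominal squared areas span 16 to 1,600, a range of 1,584. The actual ones span 196 to 2,500, a range of 2,304. The ratio is about 1.45, and fitting that emphasises the stronger, early points would raise it somewhat. The curvature is mild enough to pass as an acceptable mono-exponential, and the bias is the same at every position, so the profile would look reassuringly flat.

I also consider spinning artefacts, but the pulses last whole numbers of rotor periods, and any vibration or heating is largely shared by both measurements. Neither is likely to rival this error.

I expect the mid-body coefficient to come out roughly 1.5 times the whole-rotor value, even though methanol is equally mobile throughout. I would refit using b-values calculated from the complete gradient waveform, or move the dephasing lobe to just before acquisition, after the second diffusion pulse. A rotor of solvent alone should show the same discrepancy beforehand and agreement after correction.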